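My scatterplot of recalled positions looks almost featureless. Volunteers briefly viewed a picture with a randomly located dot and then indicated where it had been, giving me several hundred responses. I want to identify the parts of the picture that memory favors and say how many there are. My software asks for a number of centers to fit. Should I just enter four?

Whatever you enter will come back as your answer. Four centers may be too few and wrongly placed, even if you start them at the corners. The flat plot is unsurprising, because one act of recall moves a dot only slightly.

Strengthen the signal as in the telephone game, a procedure called serial reproduction. Scatter about 500 starting dots uniformly. Someone sees each for a second, waits a second, and replaces it on the randomly shifted picture. A fresh person then remembers that placement. After 20 or so passes, see whether the overall pattern has stopped evolving, and keep going if it has not.

Now estimate the entire density, with Gaussian kernels near 0.025 of image size for shapes or 0.04 for scenes. Look for ridges and peaks of unequal height near edges and vertices. Trust those that hold across split halves and several bandwidths. Dots also gather where noise is low, so test for above-chance agreement in local error directions.

Even then, your number is specific to the viewing time and bandwidth. Report both.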